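A microbiologist would naturally assume that ethanol lifts the same share of stain from every bacterial film. I've been reading that treated films can hold more back, so a real increase vanishes while replicates agree beautifully.

Then there are flies lacking parkin, whose damaged mitochondria accumulate a molecular marker. Isolating mitochondria hides most of that buildup, probably because the damaged ones enter discarded fractions. In neither case would repetition help, since every repeat omits the same material.

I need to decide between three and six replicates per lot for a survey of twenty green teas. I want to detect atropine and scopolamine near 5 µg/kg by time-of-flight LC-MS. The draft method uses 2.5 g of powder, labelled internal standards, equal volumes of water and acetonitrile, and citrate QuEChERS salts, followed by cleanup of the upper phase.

My replicates would also all leave one fraction behind, with whatever target it holds. The lower phase is my stained film or rejected mitochondria. At about pH 5 both alkaloids are over 99% protonated, so they probably stay partly in that water. Six replicates could agree on "not detected" for a contaminated lot. Labelled standards can correct a ratio, but cannot restore a peak lost in noise.

Adding water markedly lowers these signals in spiked tea, so extraction comes before replication. I'll start with 20 mL of acetonitrile alone, shake for 30 minutes, and add 1.6 g of salts. The evidence is limited, so I'll compare hydrated portions at the same acetonitrile volume, using raw areas. Unless water earns its place there, I'll extract dry and choose the replicate number from that method's scatter at 5 µg/kg.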